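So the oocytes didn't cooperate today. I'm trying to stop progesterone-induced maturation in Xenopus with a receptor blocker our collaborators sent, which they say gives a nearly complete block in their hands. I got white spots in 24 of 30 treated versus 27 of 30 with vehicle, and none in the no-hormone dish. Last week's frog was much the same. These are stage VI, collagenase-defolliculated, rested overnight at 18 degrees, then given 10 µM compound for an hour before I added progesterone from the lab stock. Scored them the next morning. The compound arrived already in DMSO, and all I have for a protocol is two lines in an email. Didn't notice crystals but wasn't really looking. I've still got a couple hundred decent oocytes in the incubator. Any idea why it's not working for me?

My best bet is that excess progesterone is overwhelming the blocker, with overnight scoring hiding any delay.

1. Check the dose. Try 30, 100, 300 and 1,000 nM progesterone with compound or matched DMSO, using 15 oocytes per dish plus a no-hormone control. A block only at low doses suggests competition.
2. Score hourly from two to eight hours, then next morning. Your collaborators may score earlier.
3. Check delivery. Warm and vortex the stock, look for crystals after dilution, and keep compound present throughout. Try overnight pretreatment on spare oocytes.

Ask for their progesterone dose, timing, medium and compound identity, since classical antagonists such as RU486 don't reliably block this response. If their exact conditions fail too, request fresh powder.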